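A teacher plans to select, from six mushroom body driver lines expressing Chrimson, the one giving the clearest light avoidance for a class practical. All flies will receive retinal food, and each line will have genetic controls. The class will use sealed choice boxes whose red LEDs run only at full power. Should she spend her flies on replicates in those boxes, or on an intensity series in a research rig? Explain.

Model answer: A shortage of chromophore is no concern, since every fly is fed retinal. Screening at a single high stimulus level does raise a question, because a circuit's response to strong drive may differ from its response to weak drive. An optogenetic preference can disappear or even reverse as the light brightens, so a null at full power cannot show that a neuron has no role.

Some of these lines may indeed avoid only dim light. That would mislead her only if she extended her result to other doses, or to the neurons' general function. Her boxes have one output, and she wants the line that performs best in them. A line that works only at 5 percent is of no use to the class.

She should put her flies into replicates in the classroom boxes, compare each line with its controls, and choose the one with the largest consistent avoidance.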